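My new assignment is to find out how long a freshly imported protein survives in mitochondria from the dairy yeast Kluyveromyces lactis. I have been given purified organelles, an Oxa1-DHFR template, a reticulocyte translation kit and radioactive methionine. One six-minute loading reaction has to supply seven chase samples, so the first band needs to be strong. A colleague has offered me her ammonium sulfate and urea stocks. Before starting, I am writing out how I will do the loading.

I should leave the precursor in its lysate and put it directly onto the mitochondria. Denaturing it sounds helpful, since DHFR must unfold to enter. However, Oxa1 has a strong presequence that recruits helpers from the lysate, including TOMM34. Precipitation followed by urea probably removes them, and import can drop as a result.

First, I will translate the protein and save a measured input sample. I will make no working dilution, because this precursor can aggregate within minutes in warm buffer without mitochondria.

Second, I will warm about 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. They must not be protease-shaved, as delivery partly uses Tom70.

Third, I will add lysate last and mix immediately. Beginning at 1% by volume, I will titrate lysate and mitochondria until the imported signal stops rising.

Fourth, at six minutes I will dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. I will digest outside protein with 100 µg/ml proteinase K for 30 minutes on ice, then inhibit the protease. A tube without membrane potential will reveal any folded DHFR that merely resisted digestion.

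Fifth, I will quantify the gel. Efficiency is protected mature signal divided by total input signal, multiplied by the ratio of precursor methionines to mature methionines.

The evidence behind this choice covers only a few fusions, and I cannot assume that it carries over to this species. Before the real chase, I will therefore split one translation, precipitate and denature half, and import both for six minutes. The larger absolute protected signal decides, since that includes anything lost in precipitation. If both are poor, I will spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.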